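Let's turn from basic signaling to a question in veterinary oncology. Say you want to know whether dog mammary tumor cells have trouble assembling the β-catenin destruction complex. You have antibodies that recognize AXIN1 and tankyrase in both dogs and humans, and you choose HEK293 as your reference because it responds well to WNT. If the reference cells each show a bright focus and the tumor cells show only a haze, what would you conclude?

The usual move is to call the reference normal and the tumor defective, and the trouble lies in that reference. HEK293 carries an adenoviral protein, E1B-55k, that herds the cell's own AXIN1, APC, DVL2 and tankyrase into large bodies beside the nucleus. These cells still accumulate β-catenin when given Wnt3A, so a working pathway doesn't tell you that the foci are native.

What should you do? First, co-stain your reference for E1B-55k and tankyrase and score about a hundred cells. Laboratories disagree on this pattern, so you need to know yours. Second, test dependence. Give 40 nanomolar siRNA against E1B-55k, alongside a control, change the medium after a day, and stain and blot at three days. Expect roughly three quarters of the round bodies to go.

Notice that I haven't told you to dismiss everything perinuclear. Weakly induced AXIN1 settles in a similar place in induced pluripotent stem cells.

For your tumor question, make the comparison against normal dog mammary epithelial cells, which lack E1B-55k, and judge any defect from that.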